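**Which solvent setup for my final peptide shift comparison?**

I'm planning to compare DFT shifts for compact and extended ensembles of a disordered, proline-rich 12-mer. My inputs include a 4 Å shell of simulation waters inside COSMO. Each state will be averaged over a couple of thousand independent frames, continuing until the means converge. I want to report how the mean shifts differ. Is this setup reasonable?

Yes, it is. The setup to worry about has only about five snapshots per state. In peptides like yours, waters then take away most of the separation, even while improving amide proton shifts. With that budget, I'd screen every nucleus using an empirical predictor and then continuum-only DFT if needed, checking a few residues with and without waters because different groups get different results.

You, however, are comparing converged means over thousands of frames. Whatever noise individual water arrangements contribute averages out of those means, while the effects of hydrogen bonding remain. If hydration makes a difference between the states smaller, that belongs in your answer. Stripping the waters would discard that contribution and push your amide proton shifts too low.

Use the same functional, basis set, reference and water cutoff for both ensembles. Document convergence with running means, estimate standard errors from block averages, and report each compact-minus-extended difference with its uncertainty. Go ahead with the shell in place.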